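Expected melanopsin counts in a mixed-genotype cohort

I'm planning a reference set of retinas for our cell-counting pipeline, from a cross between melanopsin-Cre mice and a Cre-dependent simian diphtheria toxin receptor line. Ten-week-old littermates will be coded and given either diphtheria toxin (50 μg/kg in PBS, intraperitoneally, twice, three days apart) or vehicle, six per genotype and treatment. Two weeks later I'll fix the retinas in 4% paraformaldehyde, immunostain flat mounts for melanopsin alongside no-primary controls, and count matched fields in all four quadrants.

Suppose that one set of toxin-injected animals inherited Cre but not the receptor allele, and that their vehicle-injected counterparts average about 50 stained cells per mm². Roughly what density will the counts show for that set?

Your count responds to cell bodies holding enough melanopsin to stain above background, so it could fall either because cells die or because surviving cells make less protein. Cre alone gives the toxin no way in. With no receptor allele to switch on, these retinas have only the mouse's own HB-EGF, which binds diphtheria toxin very poorly and leaves mouse cells roughly a thousand times or more less sensitive than primate cells.

That resistance isn't absolute, so it is fair to ask whether two doses of 50 μg/kg could harm the ganglion cells anyway. This is toward the high end of ordinary ablation dosing, and some transient weight loss or inflammation is possible. To move your count appreciably, though, it would have to kill or silence something like a fifth of the cells, through inefficient nonspecific uptake of the small share of toxin that reaches the retina. That is unlikely. A passing effect on health or light responses would also leave the cells there to be stained two weeks later.

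The other thing that could hide cells is weak staining. If your Cre is a knock-in, these mice have only one working melanopsin copy, and the faintest subtypes may fall below threshold. But their vehicle counterparts have the same genotype, so that loss is already built into the figure of 50. Conversely, autofluorescent cells or secondary antibody binding would have to supply many convincing false cell bodies to mask a real loss, and your no-primary controls would show them.

Expect about 50 melanopsin-positive cells per mm² in the toxin-injected, Cre-only set, indistinguishable from vehicle apart from ordinary scatter between animals and fields. Substantial depletion should appear only in mice that carry both Cre and the receptor allele and receive toxin.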